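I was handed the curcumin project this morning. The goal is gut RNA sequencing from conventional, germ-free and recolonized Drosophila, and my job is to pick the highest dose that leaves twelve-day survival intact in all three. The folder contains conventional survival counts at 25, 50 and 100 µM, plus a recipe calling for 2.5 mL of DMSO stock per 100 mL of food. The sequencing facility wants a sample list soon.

That recipe works out to 2.5% DMSO, which can kill germ-free adults even when conventional ones look fine. I would blame curcumin, choose the wrong dose and pay to sequence guts from flies dying of solvent.

I am tempted to keep it for continuity and add plain-food vials. But if the vehicle flies die, I will have an explanation and still no curve to choose from. The solvent has to come down first, to 0.25% or less.

Dividing my doses by 0.0025 gives stocks of 10, 20 and 40 mM, each added at 250 µL per 100 mL. I need to see the 40 mM stock dissolve completely before I filter it. If it stays cloudy, I can drop the top dose, disperse the powder in food or validate a different carrier. I won't raise DMSO without trying that level in germ-free flies.

Is 0.25% safe? I don't know yet. The evidence covers one strain and gives no mechanism or threshold. I will pilot it against solvent-free food in our germ-free line, on our diet, for all twelve days. I will keep the sexes apart, since either could be about twice as sensitive to a test chemical.

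The old counts will no longer match, so I will rerun conventional flies alongside the others, with identical solvent at every dose.

Can the recolonized flies borrow the conventional controls? They cannot, because putting bacteria back may leave them just as sensitive, or more so. Three conditions, each with vehicle and solvent-free food, make six control groups per sex.

I will read those first. If vehicle survival lags anywhere, I will cut the solvent and repeat. Once the pairs agree, I will compare each dose with its own condition's vehicle, line up the effects and take the highest dose tolerated by all three. The sample list waits until then.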